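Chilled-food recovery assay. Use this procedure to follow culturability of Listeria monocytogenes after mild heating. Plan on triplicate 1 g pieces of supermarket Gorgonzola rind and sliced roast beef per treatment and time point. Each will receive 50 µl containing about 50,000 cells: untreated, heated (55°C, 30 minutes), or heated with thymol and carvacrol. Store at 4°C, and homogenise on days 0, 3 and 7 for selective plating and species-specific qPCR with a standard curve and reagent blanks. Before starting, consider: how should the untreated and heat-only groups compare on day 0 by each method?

Selective plating counts cells that can form colonies in the presence of the selective agents, whereas qPCR counts target DNA from healthy, injured and dead cells alike. Both groups start with about 50,000 cells per gram, or 4.7 log units.

At 55°C, the decimal reduction time of L. monocytogenes is roughly ten minutes to a few tens of minutes, depending on strain, growth history and medium. Thirty minutes should therefore kill much of the inoculum and injure some survivors, which may then fail to grow on selective agar. A fall of roughly one to three logs is plausible. This temperature leaves DNA amplifiable, and on day 0 there has been little time for repair, growth or breakdown of DNA from dead cells.

Retail foods, particularly Gorgonzola rind, sometimes carry their own L. monocytogenes, which both methods would detect. To erase the difference between groups, however, contamination would have to approach tens of thousands of cells per gram. That would be unusual, and pieces from the same purchase would tend to share any background. Likewise, extraction losses and PCR inhibition should affect both treatments similarly, so make the comparison within each food.

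For scale, homogenising 1 g in 9 ml and plating 0.1 ml would yield about 500 colonies from an untreated piece at full recovery, so plate a further tenfold dilution too. Heated samples may yield only tens of colonies or fewer, so plate that homogenate undiluted.

On day 0, expect the heat-only group to give clearly lower plate counts than the untreated group, possibly near the detection limit, while qPCR gives about the same value for both, up to roughly 50,000 genome equivalents per gram. The gap represents lost culturability on selective agar and includes both dead and injured cells.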